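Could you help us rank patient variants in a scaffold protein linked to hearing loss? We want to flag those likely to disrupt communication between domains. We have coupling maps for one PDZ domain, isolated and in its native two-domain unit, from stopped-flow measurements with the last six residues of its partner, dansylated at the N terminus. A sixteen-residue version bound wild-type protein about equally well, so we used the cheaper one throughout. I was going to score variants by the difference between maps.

Bring the sixteen-residue peptide back before scoring. Similar affinity doesn't imply similar couplings. Strong distal ones can vanish on extension, even those seen at two ligand positions, so your ranking could exaggerate the second domain's role.

1. Repeat the cycles at variant sites and several near-zero sites with the longer peptide, keeping both constructs and the same substitutions.

2. Derive each Kd as koff/kon, matching phases by conformation and documenting your choice.

3. Use RT ln[(Kp × Kl)/(Kw × Kpl)] for protein mutant (p), ligand mutant (l), wild type (w) and double mutant (pl). Specify that negative values indicate more than additive weakening.

4. Subtract isolated from two-domain values for each peptide, replicating cycles and propagating uncertainty. Disregard differences under roughly 0.2–0.3 kcal/mol.

5. Flag sites where the difference holds with both ligands. Mark the others that differed as peptide-dependent, which does not mean benign.

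Support for this length effect is limited, so yours may differ in size or direction. If the peptides disagree, relocate the dansyl group to distinguish length from dye placement.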